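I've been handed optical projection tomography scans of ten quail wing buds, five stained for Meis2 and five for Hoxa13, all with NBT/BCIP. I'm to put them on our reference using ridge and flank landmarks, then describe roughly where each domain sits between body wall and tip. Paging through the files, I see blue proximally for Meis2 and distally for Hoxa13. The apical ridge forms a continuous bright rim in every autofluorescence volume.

Do I need different staining? I would if dark precipitate had hidden the ridge, because signal from an obscured landmark epithelium maps inward and falsely overlaps mesenchymal domains. But that bright rim means my landmarks are intact, and I'm only locating broad territories. These scans will do.

I'll place the landmarks, fit a thin-plate spline to each bud's anatomy and check it against the reference. Then I'll apply each warp to its signal, take the voxelwise median for each gene and describe the two domains as they appear.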